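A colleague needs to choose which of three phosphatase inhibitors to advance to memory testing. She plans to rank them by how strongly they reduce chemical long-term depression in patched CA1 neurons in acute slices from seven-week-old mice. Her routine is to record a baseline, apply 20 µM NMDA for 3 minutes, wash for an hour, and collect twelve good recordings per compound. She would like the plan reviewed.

Add 100 µM APV for 5 minutes directly after every NMDA pulse. With washing alone, practice shows that some of these neurons never repolarize, so twelve good recordings may mean twelve resistant cells, which could distort the ranking. Use bath solution containing 1.3 mM MgCl₂ and 1 mM sodium ascorbate throughout. Depression is still induced this way, although whether fewer cells are lost than with washing awaits a direct test. Include time-matched APV-only controls, count failures for vehicle and each compound, and choose the candidate with those counts alongside the depression values.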